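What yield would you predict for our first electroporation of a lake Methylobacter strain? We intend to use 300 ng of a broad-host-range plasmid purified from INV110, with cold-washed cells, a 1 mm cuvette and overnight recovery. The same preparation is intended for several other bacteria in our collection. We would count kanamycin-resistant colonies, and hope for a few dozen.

I can't give a number, and zero is possible. One preparation is being offered to different species, each of which may respond differently to the methylation left by its producer. Unmarked DNA evades nucleases that seek methyl groups, but is exposed to those that such groups block. INV110 leaves off both Dam and Dcm marks, which could help or hurt in your strain. Blank plates wouldn't show that it is untransformable.

My suspicion comes from Methylotuvimicrobium alcaliphilum, where plasmid should come from Dam⁺ Dcm⁺ E. coli, and omitting Dcm can eliminate colonies, possibly through lost protection. Its native plasmid may hamper IncP vectors too. Those findings needn't carry over, so test 300 ng each from hosts with both marks, Dam only and neither, in about three trials with no-DNA controls. Base your expectations on the best PCR-confirmed source.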